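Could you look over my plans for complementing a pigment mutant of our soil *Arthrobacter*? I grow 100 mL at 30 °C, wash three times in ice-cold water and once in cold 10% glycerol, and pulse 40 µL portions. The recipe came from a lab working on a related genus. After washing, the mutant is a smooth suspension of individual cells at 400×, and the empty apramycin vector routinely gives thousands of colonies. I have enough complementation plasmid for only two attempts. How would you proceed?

Wash temperature can affect colony yield in actinomycetes that clump when chilled, probably because aggregates shelter cells from DNA and receive an uneven pulse. That is the reason for washing *Nocardia cholesterolicum* at room temperature, though the observation is confined to one strain and the cause is not settled. Your mutant comes out of cold washes as individual cells and already transforms well. The borrowed recipe evidently suits it, so I would keep it cold.

1. Grow a fresh 100 mL culture at 30 °C to your normal harvest density. Precool the water, glycerol and cuvettes.
2. Pellet the cells as you normally do, then perform your three ice-cold water washes and the cold 10% glycerol wash.
3. Resuspend in your customary final volume, see that the suspension is as smooth as ever, and hold it on ice for prompt use.
4. Add half of your complementation plasmid to one 40 µL portion, saving the rest for a second attempt. Give another portion empty vector, and leave a third without DNA.
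5. Apply the pulse that already works for the mutant. Recover all three portions in your regular broth for the regular time.
6. Plate on your established apramycin concentration. Spread both a small measured fraction and the concentrated remainder, so that you get a countable plate without wasting transformants.
7. Check that nothing grows from the portion without DNA. For each plasmid, work out colonies per microgram and divide by the fraction plated.
8. Restreak several candidates and verify the insert by PCR before scoring pigment. Repeat negative colony PCRs before throwing away resistant clones.

If the empty vector performs normally and the construct fails, examine the construct's concentration, purity and integrity, and consider whether the insert burdens the cells, before spending the remaining DNA.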